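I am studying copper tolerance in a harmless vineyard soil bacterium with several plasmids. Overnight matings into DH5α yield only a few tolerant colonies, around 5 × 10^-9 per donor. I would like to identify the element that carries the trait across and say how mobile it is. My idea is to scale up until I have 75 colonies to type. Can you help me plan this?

First, add two counterselectable recipients, HB101 and a non-K-12 strain, and collect 25 colonies from each of the three, using the same donor cultures. With such scarce transfer, one strain can hide products that another reveals, even when both lack RecA. Not every laboratory finds this, so compare your recipients directly.

To measure mobility, transform each distinct product into one plasmid-free host, then mate into a standard recipient and the one it came from. A sharp rise suggests that your initial figure reflected a rare rearrangement followed by efficient conjugation.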